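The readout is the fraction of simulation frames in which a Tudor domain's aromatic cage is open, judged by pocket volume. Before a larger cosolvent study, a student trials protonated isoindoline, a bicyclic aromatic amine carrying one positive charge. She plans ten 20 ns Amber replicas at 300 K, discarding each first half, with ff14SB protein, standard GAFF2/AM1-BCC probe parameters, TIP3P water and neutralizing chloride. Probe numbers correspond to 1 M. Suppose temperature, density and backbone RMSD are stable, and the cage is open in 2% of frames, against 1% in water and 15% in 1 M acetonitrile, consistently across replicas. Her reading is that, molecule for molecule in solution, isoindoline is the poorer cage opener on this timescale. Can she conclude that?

A comparison per molecule in solution requires knowing how much probe remains dissolved and available to the cage. The number placed in the box fixes only the nominal concentration.

At 1 M, probes start about 1.2 nm apart and meet within nanoseconds. Each can remain free, adsorb elsewhere on the protein, or join a cluster. Positive charge should discourage clustering, but neutralization also supplies roughly 1 M chloride. This screens repulsion over about 0.3 nm and can bridge ammonium groups while the aromatic rings stack. Standard fixed-charge parameters do not guarantee the correct solubility of such a salt, so extensive aggregation is a real risk, even within the discarded 10 ns. Acetonitrile is expected to stay dispersed.

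The stated checks would not expose this. Temperature, density and backbone RMSD can all remain stable while a solute aggregates. Agreement among replicas argues against sampling noise, but each could aggregate alike. Slow cage motion is covered by restricting the claim to this timescale.

The remaining issue is whether depletion could be large enough. Isoindoline adds one percentage point of opening over water, against fourteen for acetonitrile. Assuming a roughly linear response, equal potency would require a dissolved isoindoline concentration near 1/14 M, or 70 mM. Modest ion pairing would therefore leave the ranking intact, but collapse into a large salt cluster could erase or reverse it, and nothing stated excludes that.

She cannot yet draw the molecule-for-molecule conclusion. She should first run a cluster analysis on the existing trajectories, including chloride-bridged contacts, to obtain each probe's dissolved concentration. Her reading stands if isoindoline remains well above about one fourteenth of the acetonitrile value. Until then, the result shows only less opening at the same nominal loading.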